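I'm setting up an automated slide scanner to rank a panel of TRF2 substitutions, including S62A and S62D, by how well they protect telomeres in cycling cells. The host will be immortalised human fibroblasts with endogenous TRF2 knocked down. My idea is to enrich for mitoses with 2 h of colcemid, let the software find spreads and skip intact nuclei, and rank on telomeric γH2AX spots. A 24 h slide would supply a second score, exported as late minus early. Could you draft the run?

The most important change is to have the scanner score untreated interphase nuclei for every construct. In TRF2-depleted human fibroblasts, S62A and S62D protect telomeres through most of interphase, although both permit foci at metaphase after 2 h of colcemid. A scanner that sees only spreads would count those foci correctly and still give you the wrong ranking for interphase protection. Whether other residues can behave this way isn't established, so put the whole panel through the same run.

First, prepare three slides per line. One carries untreated cells, and the others carry spreads made after 2 h and 24 h in 100 ng/mL colcemid.

Second, add three reference lines. The wild-type rescue is the comparator for the mutants. Knockdown cells with no rescue demonstrate that the software finds damaged telomeres inside nuclei, without which a low score means little. Cells with no knockdown reveal the ordinary rise by 24 h, which the overexpressed wild type would suppress.

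Third, write two acquisition routines, one selecting interphase nuclei on the untreated slides and one selecting metaphases on the rest. In both, count a γH2AX spot only where it coincides with a telomere signal.

Fourth, compare each mutant with the wild-type rescue from the same routine. Telomeres are resolved differently in a nucleus and in a spread, so raw counts should not be compared across routines.

Fifth, flag any construct that exceeds wild type in 2 h spreads but not in nuclei. It has a real loss of protection at metaphase, but its early count cannot serve as an interphase score.

Finally, change the export to retain all three counts. Late minus early throws away any mitotic damage present at the first harvest, and no image of a fixed spread reveals when a spot appeared.

Build the interphase ranking from the nuclear counts, and print the two metaphase counts beside it.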